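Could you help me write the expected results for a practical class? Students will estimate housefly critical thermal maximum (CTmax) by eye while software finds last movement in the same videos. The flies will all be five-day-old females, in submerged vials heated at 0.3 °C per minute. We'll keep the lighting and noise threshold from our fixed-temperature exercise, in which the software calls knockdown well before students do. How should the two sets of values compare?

You might expect variation among flies to muddy the comparison, but both methods will score the very same animals.

What complicates the prediction is that you know the software's error in one setting and want it in another. That error is the net result of two opposing mistakes: overlooking small real events, and accepting false ones after the real ones have ended. It takes just one of the latter to move a final timestamp, so a slightly noisier recording can reverse the outcome.

Overlooked twitches would explain your early knockdown times. A long recording in warming water, however, probably produces bubbles and other artifacts that the fixed-temperature threshold doesn't allow for. At your rate, one arriving five minutes after the last twitch adds 1.5 °C. An answer sheet predicting low automated values could have you marking good observers wrong.

I would write that automated CTmax is likelier to come out above the manual value, even though the same settings score static knockdown early. Promise no particular gap, because this pattern is known from only one rig. Before the class, run dead flies through the entire ramp to see whether noise climbs with temperature, and derive a ramp threshold from them. Have students replay any endpoint that falls long after activity collapses, and ask them to calculate automated minus manual values separately for each exercise.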